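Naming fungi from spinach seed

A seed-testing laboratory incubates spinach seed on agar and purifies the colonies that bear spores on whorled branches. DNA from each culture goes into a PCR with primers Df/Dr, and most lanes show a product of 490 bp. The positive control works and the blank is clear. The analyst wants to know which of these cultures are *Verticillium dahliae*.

Start with what creates a band: two primers bind well enough, a certain distance apart. Df/Dr can do this on *V. dahliae*, but also on *Gibellulopsis nigrescens*, *V. isaacii* and *V. longisporum* A1/D1.

Let p be the fraction of cultures that are *V. dahliae*, and assume these all amplify. If a fraction f of the remainder also amplifies, then

P(*V. dahliae* given a band) = p / [p + f(1 − p)].

As f approaches one, this falls to p, and the gel adds nothing. Picking colonies by appearance retains lookalikes such as *G. nigrescens*, so f may be large. Its value is poorly established, and neither control measures it, although running known *G. nigrescens* DNA can expose the problem.

The missing information must therefore come from the bases themselves. Sequence each culture's ITS using ITS1/ITS4, align with authenticated *Verticillium* and *G. nigrescens* sequences, trim equally, and compute a bootstrapped tree rooted on *Gibellulopsis*. Grouping with *V. dahliae* still leaves *V. longisporum* A1/D3, which shares its ITS type. Hence also require that A1f/A1r gives no 310 bp product while its positive control does.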